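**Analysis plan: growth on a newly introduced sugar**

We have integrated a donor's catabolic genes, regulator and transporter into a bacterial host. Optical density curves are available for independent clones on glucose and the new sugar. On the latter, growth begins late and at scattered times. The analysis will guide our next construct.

We will test for a harmful component before increasing transport or expression, since either could worsen the defect. Late growth may reflect mutants, so we will score lag separately from rate, retest isolates from independent cultures, and sequence their cassettes. A repeatedly disrupted gene will be removed from the unevolved strain, which must then match the isolates in lag and rate. The transporter is a candidate: in P. taiwanensis with a XylE-containing xylose isomerase module, even single-copy araE hinders arabinose growth, while araCBAD suffices. Findings elsewhere are mixed, so our rebuild will decide.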